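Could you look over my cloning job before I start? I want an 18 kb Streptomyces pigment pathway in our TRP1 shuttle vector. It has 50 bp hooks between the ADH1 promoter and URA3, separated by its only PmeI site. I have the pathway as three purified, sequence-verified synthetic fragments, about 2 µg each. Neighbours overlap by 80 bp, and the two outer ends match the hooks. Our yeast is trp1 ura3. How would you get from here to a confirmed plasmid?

Your vector is suitable as it stands. Hooks of 50 bp can fail when they have to retrieve a scarce fragment from total genomic DNA. For that job I would place arms of about 1 kb outside the promoter–URA3 cassette and still cut between promoter and gene. You have abundant, pure pieces with matching ends, which yeast assembles readily through short overlaps, so follow the standard procedure.

1. Assemble the plasmid on screen. Check that each overlap is unique and correctly oriented, and that the outermost genes retain their full upstream regions. Your hooks and cut site fit within the roughly 130 bp allowed after the promoter.

2. Confirm that yeast carrying the uncut vector grows without tryptophan but dies when 5-fluoroorotic acid (5-FOA) is added. This shows that the plates will remove cells with reclosed vector.

3. Digest the vector completely with PmeI, inspect it on a gel, and purify it.

4. Combine about 0.1 µg of vector with a two- to threefold molar excess of each fragment. Transform by your usual high-efficiency lithium acetate protocol, and include a sample with cut vector alone.

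5. Spread on medium lacking tryptophan and containing 1 mg/ml 5-FOA. Incubate at 30 °C for three to five days. The vector-only plate should have few colonies.

6. Screen about a dozen colonies by PCR across both vector junctions and both internal joins. Survival alone is insufficient, because a damaged URA3 also allows growth.

7. Recover positive plasmids in E. coli, check their restriction patterns, and sequence one completely.

If assembly fails, look first at yeast competence, fragment integrity and any join that is consistently missing. If you mostly recover empty vector, repeat the sensitivity test with fresh plates.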